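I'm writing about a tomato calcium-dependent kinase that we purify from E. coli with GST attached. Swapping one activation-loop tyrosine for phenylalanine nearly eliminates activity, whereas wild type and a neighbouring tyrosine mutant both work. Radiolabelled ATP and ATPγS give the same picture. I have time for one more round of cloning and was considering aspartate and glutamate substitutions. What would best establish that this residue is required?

Spend that round on MBP versions of the mutant, wild type and a kinase-dead control. A mutant that is almost silent with GST can be active with MBP. Your working proteins show only that they themselves tolerate GST, and both nucleotides tested the same fusion. Acidic replacements can inactivate a kinase even where phenylalanine is accepted, so they may settle nothing.

Purify the GST and MBP sets side by side, more than once, and prepare tag-free material from each by cleavage. Bear in mind that cleavage may not undo earlier misfolding. Match molar concentrations and take linear rates for both self-labelling and substrate labelling. Then calculate (mutant − dead) / (wild type − dead) separately for every format.

Claim an in vitro requirement only if that ratio is always close to zero. If it shifts more between formats than between preparations, describe the defect as construct-dependent and look into aggregation, stability and loop phosphorylation. Don't simply prefer the MBP answer, because the evidence is too sparse to say which tag better reflects the native enzyme.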